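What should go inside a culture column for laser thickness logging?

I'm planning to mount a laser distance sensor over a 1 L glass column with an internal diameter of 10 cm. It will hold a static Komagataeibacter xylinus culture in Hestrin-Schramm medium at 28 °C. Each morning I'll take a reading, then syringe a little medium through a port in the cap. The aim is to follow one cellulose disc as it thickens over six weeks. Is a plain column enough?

You also need a fixed platform of stainless steel mesh. In a plain column, as little as 1 mm of medium each morning puts the disc under liquid. New sheets form above it without bonding, so your laser would be reading the tops of successive films while you interpreted the curve as one disc growing. With the first film held up by mesh, you really do get a single thickening disc.

Mount the platform exactly level with the freshly inoculated liquid, so that the first film develops in it, and never raise it. That also gives you a fixed reference height.

Buy the 1 mm aperture, which lets cellulose grow in and still peel away. Going up to 2 mm makes removal harder and costs you more of the disc, while at 0.18 mm the film just lies there unattached.

Your surface area is π × 5², or about 79 square centimetres, so a 1 mm feed is about 7.9 mL. Six weeks of that adds 4.2 cm of depth. Fit the platform at least 6 cm below the cap, and start injecting once the first film has formed.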